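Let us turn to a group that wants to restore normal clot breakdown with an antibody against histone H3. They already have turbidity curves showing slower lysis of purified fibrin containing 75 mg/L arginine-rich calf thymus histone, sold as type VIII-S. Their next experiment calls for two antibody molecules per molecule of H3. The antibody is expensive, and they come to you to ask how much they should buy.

Before pricing anything, ask how much target is present. Dividing 75 by 15.3 gives about 4.9 µM, but only for pure H3. Judged by tryptic LC-MS/MS, this product is predominantly H4 and H2 variants. The proper calculation is f times 75 divided by 15.3, where f is the measured H3 mass fraction. If f were, say, one tenth, they would buy ten times too much.

Worse, a perfectly good antibody might appear to fail, because other histones could be slowing lysis. So they should first establish the effect with recombinant H3, then order twice that molar amount of antibody. Their existing curves belong under the heading "mixed core histones, 75 mg/L," with a lot number.

And how would they find f? Clot turbidity and fiber width are too variable to reveal what a fraction contains. They need LC-MS/MS of their own lot, checked by immunoblotting against purified standards because digestion can leave H3 undercounted. Only one laboratory's work supports the ranking I gave you, so their own numbers should decide.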